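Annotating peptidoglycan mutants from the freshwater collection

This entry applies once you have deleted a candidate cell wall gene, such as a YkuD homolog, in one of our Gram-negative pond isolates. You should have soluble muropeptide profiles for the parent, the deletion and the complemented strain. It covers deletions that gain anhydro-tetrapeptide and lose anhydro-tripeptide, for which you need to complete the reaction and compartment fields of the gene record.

The customary call is "cytoplasmic L,D-carboxypeptidase," but it ignores the fragments' origin in the wall. Removing a periplasmic L,D-transpeptidase depletes wall tripeptides and can give the same profile. Complementation rescues either defect.

1. Quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. A large gain in the former with a drop in the latter supports carboxypeptidase loss, because Mpl then recycles untrimmed stems.
2. Run a muramidase digest of the sacculi. Transpeptidases produce 3-3 links, tripeptide stems and glycine-exchanged stems, so their depletion points to that class.
3. Repeat the comparison with ampG deleted from parent and mutant, sampling both cells and medium. This cuts off import, so a cytoplasmic enzyme should no longer influence anhydro-tetrapeptide.
4. Verify location by signal-peptide prediction and an intact, functional fluorescent fusion, since extracts mix compartments.
5. Test purified protein beside a known carboxypeptidase to confirm the chemistry. Expect a carboxypeptidase to shorten disaccharide-tetrapeptide and spare pentapeptide.

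Treat these patterns as directions, since support across species is limited. If the checks conflict, or you have only anhydromuropeptide data, mark both fields unresolved.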